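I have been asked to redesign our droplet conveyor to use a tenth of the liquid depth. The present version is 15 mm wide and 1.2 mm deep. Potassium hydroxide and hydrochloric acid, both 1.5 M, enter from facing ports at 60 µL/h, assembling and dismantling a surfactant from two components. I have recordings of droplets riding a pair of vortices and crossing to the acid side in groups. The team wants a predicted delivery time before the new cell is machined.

Opposed molar feeds can stir a millimetre of water into paired vortices without making any surfactant. I therefore cannot assume that our conveyor runs on Marangoni stress just because the surface leaves the base port.

That matters for my prediction. With depth h, width L and viscosity μ, surface tension gives roughly Δγh/(4μL), while buoyancy gives Δρgh³/(48μL). For unchanged contrasts, the redesign would slow the first tenfold and the second a thousandfold. A density difference of 0.05 g/mL allows about 1 mm/s in the present cell before dilution. Pumping at rate Q gives Q/(hL), only about 1 µm/s. Tensiometry on separate solutions would merely put a ceiling on Δγ. Nor will I dismiss buoyancy because the surface moves away from the denser feed, as a single overturning cell may describe our geometry badly.

My priority is to leave out one component, then the other, with both feeds on and the depth and rates held constant. Motion that persists in both runs does not depend on the assembled surfactant. Next I will exchange the ports to confirm that the pattern moves with the solutions. Then I will substitute water for the base, the acid and both, remembering that this takes away density contrast and chemistry at once.

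For each recording I will make a particle image velocimetry map averaged over about two minutes, and a separate log of where groups form and break up. The surfactant might make the groups while the feeds carry them. I will compare speeds as well, in case it also adds some push.

Heat of neutralisation, salt gradients and any emulsifier remain in the omission runs, so I will finish by equalising feed and bath densities with a solute of little surface activity. If circulation fades, I will warn the team that the thin cell may gather droplets yet deliver them far too slowly.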